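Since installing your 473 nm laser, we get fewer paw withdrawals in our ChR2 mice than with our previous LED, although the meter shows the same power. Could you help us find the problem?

The most likely cause is a different spot size. A laser usually lights a much smaller patch of skin than an LED, so the same total power reaches fewer nerve endings and is easier to aim badly. We suggest checking the following in order, wearing eyewear rated for 473 nm.

1. Compare the spots at paw height. Project each source onto graph paper on the platform, using low power. If the laser spot is smaller, add a diverging lens or move the fiber back until it matches the LED. If it is larger, move closer or add a collimator, because the irradiance has dropped. Matching both diameter and power gives you the same mW/mm².

2. Check the actual pulses. Many 473 nm lasers are diode-pumped solid-state units, which can reach full power in continuous mode yet fall short during brief pulses. Record your usual pulse with a photodiode and oscilloscope. If it is late, weak or uneven, let the laser warm up for 15 to 20 minutes, run it continuously and gate it with an external shutter.

3. Repeat the power measurement where the paw sits. Measure through the floor with the meter set to each source's wavelength, and make sure the whole beam fits on the sensor. An LED beam that overfills it reads low, so you may have been delivering more light than you thought. If power falls along the laser path, clean the connectors and try another patch cable.

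Once these match, alternate the two sources in the same few mice, with about ten trials each and at least a minute between trials. If both now perform poorly, look at the cohort, habituation and floor cleanliness. Avoid simply turning up the power, since a small spot can heat the skin, and include a ChR2-negative littermate to check for this.

If only the laser still underperforms, use the LED for now and send us the model, fiber details, pulse settings, spot sizes and photodiode trace.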